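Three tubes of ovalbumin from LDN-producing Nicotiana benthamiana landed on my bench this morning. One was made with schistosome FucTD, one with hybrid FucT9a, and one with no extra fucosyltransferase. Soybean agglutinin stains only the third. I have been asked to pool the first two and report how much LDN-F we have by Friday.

I will hold off pooling, since absent GalNAc and masked GalNAc look identical to this lectin. FucTD should give mostly LDN-F, while FucT9a may give much fucosylated terminal GlcNAc. That pattern comes from a single carrier, so I must check each tube.

I need negative-mode spectra of PNGase A-released, anthranilic acid-labeled glycans, before and after β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. On cores carrying xylose and fucose, m/z 1860 means single LDN-F and 1657 means fucosylated GlcNAc. Provided the control digests fully, I will report each relative to total glycan signal after digestion.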